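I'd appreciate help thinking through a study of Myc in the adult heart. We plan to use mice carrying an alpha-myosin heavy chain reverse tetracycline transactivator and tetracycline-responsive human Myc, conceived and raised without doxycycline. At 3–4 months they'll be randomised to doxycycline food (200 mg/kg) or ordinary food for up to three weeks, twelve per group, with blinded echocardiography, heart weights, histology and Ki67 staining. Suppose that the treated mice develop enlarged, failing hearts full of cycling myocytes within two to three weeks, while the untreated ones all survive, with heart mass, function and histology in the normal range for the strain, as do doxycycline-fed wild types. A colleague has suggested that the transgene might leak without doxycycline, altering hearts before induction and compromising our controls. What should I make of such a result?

Tetracycline-responsive promoters can have some basal activity, so your colleague's suggestion is reasonable in principle. To undermine this experiment, though, leak would have to produce enough Myc to damage the hearts before treatment, or to account for the difference between the groups.

Your untreated mice test the first possibility directly. They have carried both transgenes throughout development and for three to four months afterwards, yet all survive with normal heart mass, function and histology. Any Myc they make is too little to cause the disease you are studying. As for the second possibility, the groups share a genotype and were randomised as adults, so they had the same exposure to any leak beforehand. Continued leak in the controls would tend to narrow the difference between them. It could not explain why only the treated animals deteriorate within weeks.

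The normal doxycycline-fed wild types also show that the drug alone does not produce this phenotype. A blot for human Myc in induced and uninduced hearts would document the switch, but even a faint band in the controls would leave the interpretation intact.

You should conclude that inducing Myc in adult cardiomyocytes is sufficient to drive them back into the cell cycle and to cause cardiac enlargement and failure within two to three weeks. Your untreated mice are valid controls for that conclusion.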